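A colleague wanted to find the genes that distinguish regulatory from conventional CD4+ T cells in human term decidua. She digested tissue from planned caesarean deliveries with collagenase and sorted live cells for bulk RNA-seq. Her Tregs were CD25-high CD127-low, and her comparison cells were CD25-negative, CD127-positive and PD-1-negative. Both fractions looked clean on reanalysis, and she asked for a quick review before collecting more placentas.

Sort these Tregs as CD25-high CD26-low, whatever their CD127, and save CD25/CD127 gating for blood. Some decidual Tregs express CD127, so her gate discards them. She should also collect conventional cells broadly as CD25-low/intermediate, leaving a gap below the Tregs. PD-1-high FOXP3-negative cells are probably conventional effectors, and omitting them can make shared activation genes appear Treg-specific. Results differ between labs, so she should stain spare cells from several donors for FOXP3 and Helios, then compare how pure each Treg gate is and how many double-positive cells it captures.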